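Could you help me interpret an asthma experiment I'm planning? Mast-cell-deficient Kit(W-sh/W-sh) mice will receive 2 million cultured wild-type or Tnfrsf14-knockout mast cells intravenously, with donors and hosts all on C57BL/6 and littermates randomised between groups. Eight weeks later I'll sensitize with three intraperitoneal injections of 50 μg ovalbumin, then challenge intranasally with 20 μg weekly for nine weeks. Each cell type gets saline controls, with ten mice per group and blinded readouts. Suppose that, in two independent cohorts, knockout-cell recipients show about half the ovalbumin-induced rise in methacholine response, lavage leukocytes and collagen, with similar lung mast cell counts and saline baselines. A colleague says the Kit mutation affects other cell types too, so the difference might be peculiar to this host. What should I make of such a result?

Engrafting Kit(W-sh/W-sh) mice supplies mast cells of a chosen genotype while leaving the host's other abnormalities, such as neutrophilia and splenomegaly, in place. Those abnormalities complicate comparisons between deficient and normal mice. Your comparison, however, is between randomised littermates that carry the same mutation and differ in whether their donor cells have Tnfrsf14.

The shared background therefore cannot create the difference by itself. For your colleague's concern to overturn the interpretation, the host would have to give mast cell TNFRSF14 a role it otherwise lacks, and nothing here points to that. Similar lung mast cell counts argue against poorer engraftment, and similar saline baselines show that the difference emerges with the allergic response.

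I would conclude that TNFRSF14 on mast cells contributes substantially to airway hyperreactivity, inflammation and collagen deposition in this chronic ovalbumin model. Removing it from those cells roughly halves each response, reproducibly across two cohorts, and the remaining half proceeds without the mast cell receptor.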